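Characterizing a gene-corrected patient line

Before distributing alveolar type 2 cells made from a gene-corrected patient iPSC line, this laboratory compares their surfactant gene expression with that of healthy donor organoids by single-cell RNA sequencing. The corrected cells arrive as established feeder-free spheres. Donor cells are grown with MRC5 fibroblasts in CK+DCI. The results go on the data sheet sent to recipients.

The donor cells' MRC5 feeders can, within a week, reduce SFTPC in iPSC-derived cells and make some transitional and KRT17-positive.

1. Keep corrected cells feeder-free, because copying the donor conditions could mimic a failed correction.
2. Plate donor cocultures around day −21 and corrected cells around day −7 in CK+DCI, so both are similarly confluent at capture.
3. List feeders and durations on the sheet, because both affect expression.
4. Check SFTPC and KRT17 in a separate one-week coculture, because little is known about how lines vary.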